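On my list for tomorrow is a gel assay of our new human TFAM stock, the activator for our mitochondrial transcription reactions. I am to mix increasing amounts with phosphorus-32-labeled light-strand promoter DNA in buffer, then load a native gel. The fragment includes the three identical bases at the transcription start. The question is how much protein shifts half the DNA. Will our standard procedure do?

I remember that this start site causes trouble during primed initiation by the purified human machinery. Given a single nucleotide, a two-base primer slips or forms a dead end, which is why I would transcribe with the trimer matching +1 to +3.

Tomorrow, however, my label is on DNA, and TFAM is the only protein being tested. Nothing in the tube makes RNA, so there is no priming to go wrong. I will run the usual gel shift, plot bound counts over total counts against TFAM concentration, and read off the halfway point.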